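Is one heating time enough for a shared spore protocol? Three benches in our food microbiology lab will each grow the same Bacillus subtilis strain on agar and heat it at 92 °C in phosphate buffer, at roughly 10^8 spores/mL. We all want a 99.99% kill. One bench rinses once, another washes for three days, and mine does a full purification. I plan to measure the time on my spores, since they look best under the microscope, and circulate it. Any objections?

Yes, your time may be too short for the other benches. Purified spores die faster than crude ones from the same plate harvest in dense aqueous suspensions at this temperature. The reason is unsettled, and appearance under the microscope isn't an established guide to kill time.

Test the two extremes before circulating anything. Take two independent harvests, and put half of each through the single rinse and half through full purification. Keep storage time, preheating and starting viable counts alike. Heat the pairs together in your buffer at 92 °C and plate a time series until you pass 99.99% killed. Take the time from that crossing, since bending curves can defeat extrapolation. Expect about a week of purification and several days of testing.

Close agreement, well inside your safety margin, lets all three benches share a curve. Conflicting harvests mean using the slower curve while you test further. With a gap larger than replicate variation, I would first try one written cleanup for everyone. Set the time from the slowest preparation still in use, and confirm it in each bench's setup.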